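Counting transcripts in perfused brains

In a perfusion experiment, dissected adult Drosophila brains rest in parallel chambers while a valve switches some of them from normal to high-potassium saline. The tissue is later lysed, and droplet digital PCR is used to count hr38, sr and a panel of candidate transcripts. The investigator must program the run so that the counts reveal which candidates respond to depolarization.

Set the potassium step to last 90 minutes without interruption, and lyse the tissue as soon as it ends. The solution should contain 85–90 mM KCl, with the added potassium replacing an equal concentration of sodium. Perfuse a control chamber with normal saline for the same period, and also sample brains at dissection.

It is tempting to copy the one-hour schedule of optogenetic and thermogenetic work, especially as potassium depolarizes neurons promptly. Gene induction nevertheless follows more slowly, and the reason is not known. After an hour, expect hr38 at two to three times baseline and sr up by only about half, while most responding genes reflect stress. Precise counting cannot recover a response that has yet to develop, so real activity genes may be scored as negative.

The recommended duration has a narrow evidence base and may precede the peak. When setting up a rig, sample at 60, 90 and 120 minutes with heat-shock transcripts on the panel. Use the shortest run in which hr38 separates clearly from its control and stress transcripts no longer dominate.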